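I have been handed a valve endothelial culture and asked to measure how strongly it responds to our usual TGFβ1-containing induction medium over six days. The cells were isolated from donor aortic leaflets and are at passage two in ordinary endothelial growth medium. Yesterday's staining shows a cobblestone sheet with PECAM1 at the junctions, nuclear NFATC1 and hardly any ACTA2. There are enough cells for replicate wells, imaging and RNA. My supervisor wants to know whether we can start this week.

Is yesterday's staining enough to start on? I would doubt it if these were hiPSC-derived cells just specified with VEGF, BMP4 and TGFβ1. Those can stain cleanly at day 10 and slide toward mesenchyme by day 16, probably because two of the factors that made them also promote EndMT. With suitable monolayer progenitors, I would remake them in E6 with only 100 ng/mL VEGF and keep the controls on it. Even then I would check the endpoint, as labs have had mixed results.

These cells, however, came straight from leaflets. They became endothelium in the donor and never went through a specification cocktail. That source of trouble is absent, so I have nothing to rederive and no reason to move them into a medium meant for stem cell derivatives. I will accept the staining and run the normal assay.

1. I will seed matched wells from one suspension, using our regular coating and density, and assign them to control or induction.
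2. On the starting day, I will fix spare wells and collect RNA for a baseline.
3. Controls will get their usual medium with vehicle, and treated wells will get our induction medium. Both will be fed on the same schedule.
4. After six days, I will stain both groups together for PECAM1, NFATC1 and ACTA2, image them with identical settings and count with the labels hidden.
5. I will measure COL1A1, POSTN, CDH2 and TWIST1 in parallel wells.
6. I will report the difference between induced and control wells, with the baseline alongside, and state that replicate wells describe this one isolate.

Primary cells can change in culture too, and the ordinary untreated wells will show me if these do. That calls for no extra qualification run. I will tell my supervisor that we can plate tomorrow.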